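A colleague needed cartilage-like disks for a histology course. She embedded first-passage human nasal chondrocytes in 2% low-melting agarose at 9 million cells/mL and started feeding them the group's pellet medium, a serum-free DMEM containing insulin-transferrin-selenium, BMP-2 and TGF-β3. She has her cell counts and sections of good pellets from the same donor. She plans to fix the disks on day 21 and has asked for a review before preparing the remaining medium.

A hasty review would call for a survival supplement that these cells do not need. The worry comes from human bone marrow mesenchymal stem cells isolated and expanded without serum. Those cells can differentiate well as pellets, yet die in agarose by about day 10 in the same medium. For them, the remedy is to include 5% of the defined expansion medium SPE-IV throughout induction.

Her disks contain chondrocytes, which survive in agarose in this kind of serum-free medium. Her choice is sound, and she should prepare the rest to the same recipe.

She can follow the ordinary schedule, replacing the medium daily for the first three days and then every two to four days. A routine live/dead stain on a spare, undigested disk around day 10 will show whether the culture is healthy. On day 21, she should fix and section the remaining disks and stain them for type II collagen and proteoglycan. The work can proceed as she planned it.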